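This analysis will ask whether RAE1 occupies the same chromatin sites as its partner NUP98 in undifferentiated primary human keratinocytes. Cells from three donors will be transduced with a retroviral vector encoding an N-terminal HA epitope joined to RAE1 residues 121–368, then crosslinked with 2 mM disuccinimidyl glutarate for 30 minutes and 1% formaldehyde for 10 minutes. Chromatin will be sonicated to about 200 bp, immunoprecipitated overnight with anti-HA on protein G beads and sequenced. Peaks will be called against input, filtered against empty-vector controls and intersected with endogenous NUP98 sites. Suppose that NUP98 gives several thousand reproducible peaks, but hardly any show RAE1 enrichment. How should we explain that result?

RAE1 is a 368-residue WD40 protein that folds into a single seven-bladed β-propeller, and NUP98's GLEBS motif binds across a surface built from several blades. Anti-HA ChIP reports only where the tagged construct goes, so that construct must fold and bind normally. A short terminal HA epitope is unlikely to prevent this. However, residues 121–368 omit the first third of the protein, including roughly two blades, so the ring cannot close. The fragment will very probably be misfolded, unstable and unable to bind NUP98, and double crosslinking cannot capture a complex that never forms.

We would therefore attribute the missing enrichment to the truncated construct and draw no conclusion about native RAE1. The reproducible NUP98 peaks support the chromatin preparation, but neither they nor the empty-vector controls validate the bait.

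We will instead use full-length HA–RAE1, confirming its expression, nuclear-envelope localisation and co-immunoprecipitation with NUP98, or a validated antibody against endogenous RAE1. Only then would a lack of enrichment suggest that NUP98 occupies these sites without RAE1.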